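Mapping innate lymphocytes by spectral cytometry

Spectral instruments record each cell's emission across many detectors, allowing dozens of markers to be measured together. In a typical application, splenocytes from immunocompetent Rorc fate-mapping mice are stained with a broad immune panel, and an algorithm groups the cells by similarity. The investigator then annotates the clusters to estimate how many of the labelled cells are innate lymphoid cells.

Reporter-positive clusters lacking lineage markers, CD3 and TCRβ are usually annotated as ILCs, but labelled T cells that have downregulated their receptor fit the same description. They may constitute some 40–80% of these events, however distinct the cluster appears. Because they retain CD5, give that marker its own fluorochrome and remove positive cells before annotation, setting the threshold with a fluorescence-minus-one control and the sample's T cells. Multiply the apparent frequency by (1 − f), where f is the CD5-positive fraction. Supporting data are limited, so measure f in every sample and show the plot.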